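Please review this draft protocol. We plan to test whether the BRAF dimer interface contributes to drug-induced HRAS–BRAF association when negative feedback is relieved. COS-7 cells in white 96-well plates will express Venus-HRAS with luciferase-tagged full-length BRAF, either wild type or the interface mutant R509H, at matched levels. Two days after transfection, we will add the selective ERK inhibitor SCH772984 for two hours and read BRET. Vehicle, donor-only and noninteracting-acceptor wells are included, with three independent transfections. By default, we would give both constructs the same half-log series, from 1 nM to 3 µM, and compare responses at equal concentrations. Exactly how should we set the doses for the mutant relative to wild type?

Let's start with what the drug binds. We would have reason to shift the mutant's doses if R509H changed the drug's affinity for its target, as it might for a RAF inhibitor whose binding is coupled to dimerization. But SCH772984 binds ERK, which is the same endogenous protein in both sets of wells. It reaches BRAF indirectly, by reducing feedback phosphorylation of RAF and upstream components such as SOS. Equal concentrations should therefore give us about equal ERK occupancy.

Could the constructs still differ in how much inhibition they need? R509H signals less well, so those cells may begin with less active ERK and less feedback to relieve. That could move the midpoint or change the amplitude. However, the inhibitor typically works in cells at tens to hundreds of nanomolar, and our series spans about three and a half logs, up to 3 µM. We should see a modest shift within that range, and extra drug cannot restore an amplitude limited by the feedback available. The vehicle wells will also show whether the constructs start from different levels of association.

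Next we ask whether anything else could pass for a dose effect. Unequal expression would alter BRET, but levels are matched, and the donor-only and noninteracting-acceptor wells cover bleed-through and bystander transfer. Two hours gives feedback phosphorylation time to turn over while leaving little time for cell loss or large changes in protein abundance.

Finally, suppose the mutant responds weakly. That is the outcome we would expect if the interface contributes, so raising its doses to match the wild-type response would undermine the comparison and invite off-target effects.

There is little risk that equal dosing will mislead us. We give both constructs the same half-log series from 1 nM to 3 µM and compare them at equal concentrations, as drafted.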